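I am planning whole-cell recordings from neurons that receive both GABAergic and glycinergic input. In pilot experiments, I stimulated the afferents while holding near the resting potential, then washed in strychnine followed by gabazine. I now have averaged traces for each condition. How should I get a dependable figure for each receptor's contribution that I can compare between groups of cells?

Build the experiment around two current-voltage curves per cell, one for each receptor. Amplitude depends on driving force as well as conductance, and your solutions do not guarantee the driving force. GABA-A and glycine reversals can be separated by 10–15 mV and sit up to some 30 mV negative to the Nernst prediction for chloride. Near rest, one component may nearly disappear. Between the reversals, the two oppose each other.

Use a caesium internal containing QX-314. Cover about −105 to +15 mV at 10 mV spacing in random order, delivering the stimulus 600 ms into an 800 ms step. Allow 10 seconds between trials and make four passes. Do this in control, in strychnine, and in both antagonists, which should leave no response.

For each sweep, mask the 100 ms or so containing the IPSC, fit a cubic polynomial to the baseline on either side, and subtract the fit. Take the mean evoked current in one window, say 4–20 ms from stimulus onset. Find the true voltage by subtracting from the command both the junction potential and the product of total current and uncompensated series resistance.

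Because the relations may bend, describe them with splines. What survives strychnine is the GABA curve. Subtract it from control at equal corrected voltages to recover glycine. Differentiate both at a shared voltage, such as −60 mV, and use those conductances to calculate g_GABA/(g_GABA + g_gly) for that cell.

Compare the answer with the current fraction at +10 to +40 mV, which is also a reasonable fallback if that range is far from both reversals. Keep the stimulus and window identical between groups, report them, and remember that distal inputs may still be underestimated.

Not every laboratory finds unequal reversals, and their cause is unsettled. Look at where your own curves cross zero. Where they cross together, simple current ratios are enough.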